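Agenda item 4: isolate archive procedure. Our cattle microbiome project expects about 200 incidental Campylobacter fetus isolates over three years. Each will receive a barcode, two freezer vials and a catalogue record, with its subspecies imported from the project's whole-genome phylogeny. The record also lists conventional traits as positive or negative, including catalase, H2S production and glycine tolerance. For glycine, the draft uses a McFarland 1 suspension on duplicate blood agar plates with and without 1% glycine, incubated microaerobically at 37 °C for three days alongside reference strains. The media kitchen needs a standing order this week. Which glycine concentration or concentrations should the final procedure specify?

Your glycine entry could mislead if growth, or its absence, reflected something other than tolerance. A blank glycine plate might come from a dead suspension or a failed atmosphere, but either would also affect the matching plate without glycine. A batch made too strong or too weak should show itself through the reference strains. An overly heavy inoculum can make a sensitive isolate look tolerant, which your fixed McFarland 1 suspension limits, while duplicates expose an occasional plating error. Three days at 37 °C is a suitable incubation for this organism.

The harder case is an isolate whose tolerance lies close to the threshold. One concentration cannot distinguish it from an isolate comfortably on either side, and a series would. Your catalogue, though, records a conventional trait as positive or negative, and that trait is defined by growth at 1%. Results at neighbouring concentrations would not alter the entry, while multiplying the plates poured and read for some 200 isolates.

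There is also the possibility that a correct result suggests the wrong identity. Glycine tolerance traditionally separates subspecies fetus from venerealis, yet phenotype and lineage do not always agree, and the distinction matters in cattle. That would be a real concern if the plate assigned the subspecies. In your procedure the assignment comes from the whole-genome phylogeny, so a discordant isolate simply has its lineage and its observed trait recorded in separate fields, both valid.

Specify 1% glycine only, with the matching glycine-free plates, and place the standing order on the procedure as drafted. I am confident this is sufficient for the positive or negative trait your archive records.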